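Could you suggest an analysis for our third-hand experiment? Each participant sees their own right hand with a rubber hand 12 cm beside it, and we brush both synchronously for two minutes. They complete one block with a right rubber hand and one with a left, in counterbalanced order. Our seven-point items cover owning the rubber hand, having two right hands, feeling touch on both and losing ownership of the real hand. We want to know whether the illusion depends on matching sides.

Base the answer on ownership, and keep the four ratings separate. A left rubber hand can feel less like one's own while still producing about as much touch on both hands. An overall mean dilutes the ownership drop and may cost you about half your power.

Declare the side-neutral item about owning the rubber hand as primary, because "two right hands" can be rejected on wording alone. Calculate right minus left for each person and run a paired t-test. Plan on about 25 people, or about 50 if you also verify ownership through skin conductance responses to threatening the rubber hand.

Report duplicated touch as secondary. If it stays high in the left block, your control has not thereby failed. To show a dissociation, test each person's ownership difference minus their touch difference against zero. A small effect on touch remains possible because the evidence is sparse, so use an equivalence test before calling it unchanged.

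Also check that the real hand stays owned, and ask whether the touches felt simultaneous or alternating.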